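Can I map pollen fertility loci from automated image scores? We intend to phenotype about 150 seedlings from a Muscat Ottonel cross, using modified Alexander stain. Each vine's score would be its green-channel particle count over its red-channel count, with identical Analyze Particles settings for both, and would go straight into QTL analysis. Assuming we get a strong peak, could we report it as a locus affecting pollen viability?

**Best answer:** Not on that plan alone. Small fuchsin-stained blobs are common beside viable grains in Muscat Ottonel. They appear in green but not red, so a size limit generous enough for aborted grains can let them boost the score. If your seedlings differ in blob abundance, a peak could reflect that difference. Stronger statistics would not tell the two traits apart.

Sort out the phenotype before mapping:

1. Measure viable grains, aborted grains and blobs across the family.
2. Keep aborted grains with a low red minimum, and set the green minimum slightly below the smallest viable grain. Working grapevine ranges are 60–800 pixels² in red and 100–800 in green, with circularity 0.40–1.00, but derive the areas for your own optics.
3. Process a few images per genotype, including its most blob-rich, with equal minima and then with green raised. See which objects were excluded.
4. Check both outputs against manual counts within genotypes, since pooled agreement can hide bias in particular vines.

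Keep the higher limit if it removes only blobs, debris or aborted grains and improves agreement. Lower it if viable grains go missing. Hand-score any vines whose blobs cannot be separated by size, and map the checked values.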